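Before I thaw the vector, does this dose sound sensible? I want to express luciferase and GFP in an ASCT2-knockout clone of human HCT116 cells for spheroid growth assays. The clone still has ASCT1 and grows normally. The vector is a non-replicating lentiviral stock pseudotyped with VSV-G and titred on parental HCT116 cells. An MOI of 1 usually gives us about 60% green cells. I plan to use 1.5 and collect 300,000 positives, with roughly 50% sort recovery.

Yes, go ahead. Losing ASCT2 matters when the envelope depends on it, as with BaEV, where the remaining human ASCT1 can leave the effective titre a thousandfold lower. Your vector carries VSV-G, which enters independently of both transporters, so the parental titre is a reasonable guide.

At an MOI of 1.5, expect a positive fraction of about 1 − exp(−1.5), or 78%. You will need to sort 300,000/(0.78 × 0.5), or roughly 770,000 cells. Prepare a million, check GFP as you normally would, and sort.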